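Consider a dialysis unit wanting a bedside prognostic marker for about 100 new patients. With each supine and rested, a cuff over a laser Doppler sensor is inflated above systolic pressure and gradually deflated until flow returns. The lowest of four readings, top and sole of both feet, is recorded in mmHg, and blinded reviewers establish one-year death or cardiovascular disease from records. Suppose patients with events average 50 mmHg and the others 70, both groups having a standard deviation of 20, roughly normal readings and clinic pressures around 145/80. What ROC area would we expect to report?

I can treat the ROC area as the probability that a randomly chosen patient who has an event gives a lower reading than one who does not. The difference between two such patients averages 20 mmHg, and its standard deviation is the square root of 20² plus 20², or about 28.3 mmHg. The mean difference is therefore 0.71 standard deviations above zero, which corresponds to a normal probability of about 0.76.

Before accepting that, I want to check whether the instrument could compress the readings. This is skin perfusion pressure, and the cuff has to stop flow before it can detect its return. Calcified arteries in dialysis patients can defeat ankle pressure measurements, but this method compresses the skin's small vessels and is much less affected. With systolic pressures around 145, there is ample room above means of 50 and 70. At the bottom, only about 2% of the event group would lie below 10 mmHg, and tying those values would barely alter their ranking against the other group.

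I also wonder about taking the lowest of four readings, since a minimum is shifted downwards and can be skewed. However, the stated means, spreads and roughly normal shapes already describe the recorded value, so I have no further correction to make. Ordinary measurement noise is likewise already included in the standard deviation of 20.

I would expect to report an ROC area of about 0.76, with lower pressure indicating higher risk. If the software assumes that higher values predict events, it will show 0.24 and the direction needs reversing. With perhaps 25 to 30 events among 100 patients, the 95% confidence interval would be roughly 0.65 to 0.87. That is moderate discrimination, and a cutoff of 60 mmHg would give sensitivity and specificity of about 69% each.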